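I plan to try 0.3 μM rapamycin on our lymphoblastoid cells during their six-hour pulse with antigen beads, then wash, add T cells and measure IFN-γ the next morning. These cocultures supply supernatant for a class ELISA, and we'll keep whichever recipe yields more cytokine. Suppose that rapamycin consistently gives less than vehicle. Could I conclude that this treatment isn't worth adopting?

Your design resembles one that often misleads, in which a broadly acting drug is judged through a signal several living steps downstream. If the drug weakens a later step, an earlier one gets the blame. Rapamycin-treated B-cell lines can indeed draw less IFN-γ from T cells after washing, even when given peptide that bypasses processing, possibly through poorer stimulation or carryover. A fall therefore wouldn't demonstrate poorer processing.

That mistake, though, requires the signal to be standing in for something else. For you, the cytokine is the product. General suppression may well occur, but it leaves your class short of IFN-γ just as surely as a processing defect would.

So yes, take the comparison at face value. If the yield is reproducibly lower, drop this treatment and make your supernatant without it.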